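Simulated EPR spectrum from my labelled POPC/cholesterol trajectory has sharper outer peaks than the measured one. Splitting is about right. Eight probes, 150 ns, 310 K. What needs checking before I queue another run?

Check the line broadening first. With the splitting right, my best bet is that the calculation lacks some of the experimental width, which you can fix without more MD. I'd work through these in order.

1. Add the missing broadening. Unresolved proton couplings typically contribute around 1 to 2 G of Gaussian width, on top of the Lorentzian relaxation term. Fit those widths to the central line, then look at the outer peaks. If everything now matches, you're done. If only the outer peaks stay sharp, go to steps 3 and 4.

2. Check the measured spectrum. Overmodulation, saturation, oxygen and label above about 1 mol% all broaden lines. Rerun a deoxygenated sample with half the modulation and a quarter of the power, and try less label if it stays broad.

3. Test the sampling. Lipids move only a couple of nanometres in 150 ns, so eight probes see few cholesterol environments, and a spread in local order broadens the outer peaks most. Discard equilibration, then compare spectra between probes and between trajectory halves. Large differences call for independent starts. Average the individual spectra, since fitting one motional model to pooled data can erase that spread.

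4. Look at how the spectrum is calculated. Liposomes need a converged average over membrane orientations, and frames should be about 10 ps apart or closer, with the time units entered correctly. Polarity variations also spread Azz, so test a distribution of a few tenths of a gauss.

5. Test the motional rate. Outer peak widths can respond to rate while the splitting barely changes. Rescale the trajectory time step by 0.5 and 2 as a diagnostic. If either fixes the shape, suspect the label parameters or force field dynamics.

If sampling is the problem, queue three or four replicas of 500 ns or more with reshuffled cholesterol and probe positions. If nothing helps, fit the experiment with one- and two-component MOMD models to see whether you're missing a population.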